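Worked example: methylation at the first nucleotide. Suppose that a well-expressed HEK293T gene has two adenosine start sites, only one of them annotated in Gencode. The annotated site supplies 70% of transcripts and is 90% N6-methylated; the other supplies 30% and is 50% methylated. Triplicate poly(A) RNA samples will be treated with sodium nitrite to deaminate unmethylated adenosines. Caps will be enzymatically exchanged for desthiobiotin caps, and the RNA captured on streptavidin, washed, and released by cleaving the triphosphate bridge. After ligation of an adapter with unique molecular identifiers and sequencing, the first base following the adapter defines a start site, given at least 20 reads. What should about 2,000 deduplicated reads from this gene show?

Nitrite treatment is acidic and breaks some RNA, so an unannotated 5' end might be a break point. To be counted, though, an uncapped fragment must survive the streptavidin washes without a desthiobiotin cap, appear in an eluate released by triphosphate cleavage, and carry a ligatable 5' phosphate. The few that do will be scattered over many positions. Reaching 20 reads requires 1% of this gene's total at one nucleotide, and mimicking the second site requires 30%. Breakage will not change the result.

We should therefore see two start sites, with about 1,400 reads at the annotated one and 600 at the other. Unmethylated adenosine becomes inosine and reads as G, while N6-methylated adenosine resists deamination and reads as A. Assuming essentially complete conversion, the annotated site gives about 1,260 A and 140 G at the first base, and the unannotated site about 300 of each.

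The replicates should thus recover 90% and 50% methylation within a few percentage points, or 78% for the gene overall.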